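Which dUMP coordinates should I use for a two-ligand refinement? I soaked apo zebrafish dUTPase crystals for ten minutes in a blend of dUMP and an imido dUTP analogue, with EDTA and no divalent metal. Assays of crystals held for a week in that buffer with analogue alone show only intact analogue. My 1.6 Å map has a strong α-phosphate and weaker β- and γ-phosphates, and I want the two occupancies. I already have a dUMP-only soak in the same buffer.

Your analogue stays intact for a week under these conditions, so the dUMP in a ten-minute soak is the dUMP you added. Use your dUMP-only structure.

A soaked reference can mislead when product forms inside the crystal. In-line attack may then leave an inverted phosphate in a pose that added product does not adopt, and you would need analogue co-crystals aged to completion to see it. Nothing has been cleaved in your crystals. Both datasets contain dUMP that entered from the same solution conditions, so there is no reason to age anything.

Superpose the dUMP-only structure and place the two ligands as alternatives in one site, with ordinary tetrahedral restraints. Give the analogue occupancy q, estimated from the β- and γ-phosphates that only it contributes. Give dUMP 1 − q, provided the shared nucleoside density indicates a full site. Occupancies and B-factors are correlated, so try a few starting values and check that they converge. Finish by inspecting the difference map and comparing ligand B-factors with those of neighbouring atoms.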